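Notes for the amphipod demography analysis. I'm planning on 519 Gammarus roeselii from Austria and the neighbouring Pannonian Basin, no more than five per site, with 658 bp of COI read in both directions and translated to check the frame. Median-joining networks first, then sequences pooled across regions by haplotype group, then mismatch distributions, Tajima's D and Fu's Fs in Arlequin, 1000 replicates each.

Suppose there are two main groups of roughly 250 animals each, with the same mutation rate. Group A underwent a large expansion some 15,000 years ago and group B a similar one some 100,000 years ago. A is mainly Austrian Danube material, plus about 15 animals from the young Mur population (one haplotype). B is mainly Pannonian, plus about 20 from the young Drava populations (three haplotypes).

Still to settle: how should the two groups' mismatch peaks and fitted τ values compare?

I start from τ = 2ut, where u is the mutation rate for the whole fragment. With equal rates, B's τ should be 100,000/15,000, or about 6.7 times A's. Taking a rough rate of 1 to 2% per lineage per million years across 658 bp, I get about 0.2 to 0.4 for A and 1.3 to 2.6 for B.

Could the young, nearly uniform populations distort that? The 15 Mur animals are 6% of A, so pairs within them make up only about 0.3% of comparisons. The 20 Drava animals are 8% of B and contribute about 0.6%. Neither can create a substantial spike at zero. Pairs between these animals and the rest matter more, at about 11% and 15%, but a Mur haplotype one step from A's centre would add only around 0.1 to its mean. A more distant one would give a small shoulder, visible also in the network. Erasing a gap of one to two differences would take much larger or more divergent additions, and capping sites at five limits local overweighting.

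My other concern is resolution. A has had time for so few mutations that roughly 70 to 80% of pairs could be identical. Its fitted τ will therefore be imprecise and sensitive to ancestral variation, and the fit may be unstable. That blurs the ratio, but should leave the two distributions clearly different.

I expect B to have the peak further right and the larger τ. A should fall steeply from a peak at zero differences, with τ probably below one, while B should show a broader single peak around one or two differences, with τ roughly 1 to 3. The underlying ratio is about six to seven, though the fitted values may match it only loosely.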